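Soft agar is used to ask whether cancer cells can grow with nothing to anchor to. You suspend them in a gel containing full serum and count colonies. Yet a capable line can make almost none if it spent the previous few days in low serum. Nobody knows why.

Or take insulin-producing cells from rats, which divide when given glucocorticoid hormones. Keep them for about a week without serum before dosing, and they stay alive but no longer respond. That too is unexplained. In both cases, you can count out perfectly viable cells whose performance was settled before the test began.

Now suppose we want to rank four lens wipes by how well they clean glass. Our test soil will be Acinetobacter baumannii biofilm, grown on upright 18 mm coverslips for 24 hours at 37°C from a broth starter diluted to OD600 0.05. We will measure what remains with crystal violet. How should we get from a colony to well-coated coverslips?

Notice that we have specified how many cells go in, and nothing about how they were living. Cells take time to adjust to new surroundings, so their old state can govern the new task. Our starter corresponds to the days in low serum, and our OD reading to the viable count. If it supplies cells that coat glass poorly, all four wipes may leave readings near the blank, and we will call them equally good.

The analogy cannot tell you which history to choose. You have to know that, in this species, an unshaken starter gives much more biofilm than a shaken one at the same OD, probably because cell-to-cell signals build up in still culture. So put a fresh colony into low-salt LB and leave it standing at 37°C for about 24 hours. Mix only at harvest, dilute promptly to 0.05, and prepare the coverslips for every wipe that way.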